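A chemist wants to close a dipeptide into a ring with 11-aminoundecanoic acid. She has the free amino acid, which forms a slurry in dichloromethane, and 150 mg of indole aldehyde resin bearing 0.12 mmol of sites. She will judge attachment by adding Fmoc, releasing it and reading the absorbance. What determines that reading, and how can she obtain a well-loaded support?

Work backward from the cuvette. Each released Fmoc represents one anchored amine. With an absorption coefficient of 7.8 per millimolar per centimeter at 301 nm and a 1 cm path, Beer's law gives:

Loading (mmol/g) = absorbance × volume (mL) × dilution / (7.8 × sample mass in mg).

Each anchored amine comes from a reduced imine, and each imine forms reversibly from dissolved amine and aldehyde, releasing water. Three requirements follow.

First, supply dissolved amine. Take up 2.4 mmol in 7.5 mL glacial acetic acid and add it to the resin in 5 mL anhydrous methanol. At this excess, condensation proceeds despite protonation.

Second, remove water by including 5 g of 3 Å molecular sieves while shaking at 37 °C for 18 hours. Equilibrium reasoning suggests trimethyl orthoformate should serve equally, but expect roughly a third as much attachment. That gap is unexplained and thinly documented; assaying a portion made each way will test it.

Third, make the attachment permanent. Pour the suspension off the sieves, add 3.6 mmol NaBH3CN in 2.5 mL anhydrous methanol, and stir for 18 hours at room temperature. Vent hydrogen and HCN in a hood and segregate the cyanide waste.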